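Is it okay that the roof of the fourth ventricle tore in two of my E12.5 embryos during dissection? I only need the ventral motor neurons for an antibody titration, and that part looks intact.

Yes, that's fine. The roof of the fourth ventricle is very thin at E12.5 and tears easily, and it is routinely opened on purpose for flat mounts. The ventral motor neurons are well away from it, so go ahead and use both embryos.

Support them from underneath with a spoon or wide-bore pipette during transfers, since the hindbrain can splay open. If you are sectioning, run the dilution series on neighboring sections from the same embryo, with a no-primary control, so that you are comparing the same motor neuron groups.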